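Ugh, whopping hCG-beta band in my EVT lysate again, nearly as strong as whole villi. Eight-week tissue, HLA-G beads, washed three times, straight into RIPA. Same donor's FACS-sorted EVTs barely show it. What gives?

Most likely, weakly HLA-G-positive syncytiotrophoblast fragments are riding along with your beads. They're loaded with hCG and pellet with the cells at every wash, whereas sorting can gate them out. Your sorted sample argues against the EVTs making that much.

To confirm, stain a cytospin of the eluate for hCG-beta with DAPI, and look for bright anucleate or multinucleated pieces among the small, mononucleated EVTs.

Next time, add DNase and filter out clumps at 30 to 40 µm before selection. Some fragments will pass, so remove them from the eluate with a micropipette under the microscope, or trial a strainer around 20 µm, checking EVT loss. If they persist, plate on fibronectin for one to two hours and rinse gently before adding RIPA. Blot that beside untreated eluate at equal loading, probing for HLA-G too. You should see hCG-beta fall while HLA-G holds. If it doesn't, or you need uncultured cells, use the beads to pre-enrich and finish by sorting.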